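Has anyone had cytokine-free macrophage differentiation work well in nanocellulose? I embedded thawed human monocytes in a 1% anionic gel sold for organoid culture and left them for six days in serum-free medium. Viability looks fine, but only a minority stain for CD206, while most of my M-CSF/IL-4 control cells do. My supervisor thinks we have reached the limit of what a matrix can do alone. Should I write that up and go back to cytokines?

Calling this the limit of the matrix would mistake one surface chemistry for all cellulose. Check your data sheet, because gels sold as anionic are typically carboxylated. Those tend to leave more than half the cells negative, and sulfated ones do worse. Phosphorylated fibrils of similar stiffness and substitution can approach your cytokine control, although the reason is unresolved.

Switch to 0.5% phosphorylated wood nanofibrils, at around 0.84 mmol/g of phosphate. After autoclaving for 15 minutes at 121°C, combine 1.9 mL of cooled gel with 100 µL of 10× PBS, then work in 100 µL of dense cell suspension with a positive-displacement pipette. These concentrated additions keep the gel near its starting strength. Plate 40–50 µL portions in 96-well format, bring each to 200 µL with medium, and add another 100 µL after three days.

Read CD206 on day six beside your old gel and both unstimulated and cytokine controls from the same donor. That check matters because the evidence covers just one phosphorylated material and small donor numbers.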